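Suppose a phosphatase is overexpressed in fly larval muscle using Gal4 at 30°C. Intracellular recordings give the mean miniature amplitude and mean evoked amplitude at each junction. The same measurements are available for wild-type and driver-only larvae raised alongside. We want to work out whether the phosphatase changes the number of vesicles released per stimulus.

Most people would demand a difference from both controls. But evoked amplitude equals quantal size times quantal content. Set both factors to 1 in wild type. If the driver alone lowers size to about 2/3, compensation raises content to 3/2. Blocking compensation returns content to 1, so a real effect matches wild type.

Therefore, calculate content as evoked divided by miniature amplitude and test it against the driver. Measure your own driver's offset from wild type, since few drivers have been examined. Retest defects at 25°C, confirming expression, because heat also limits compensation.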